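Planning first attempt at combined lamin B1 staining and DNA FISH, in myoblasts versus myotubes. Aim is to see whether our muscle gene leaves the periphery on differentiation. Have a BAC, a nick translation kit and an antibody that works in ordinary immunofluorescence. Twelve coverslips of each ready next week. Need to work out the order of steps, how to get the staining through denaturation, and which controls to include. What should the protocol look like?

I'll stain first, crosslink the antibodies in place, then do the FISH, so the lamin signal survives denaturation.

1. Fix in 4% paraformaldehyde for 10 minutes, then permeabilise in 0.5% Triton for 15.
2. Block, then apply lamin B1 primary and Alexa secondary as usual.
3. Postfix in 2% paraformaldehyde for 10 minutes.
4. Soak in 20% glycerol for an hour and freeze-thaw four times in liquid nitrogen.
5. Treat with 0.1 M HCl for 5 minutes, rinse, digest with RNase, and equilibrate overnight in 50% formamide/2x SSC.
6. Add 100 ng labelled BAC (200 to 500 bp) with 5 µg species-matched Cot-1 in hybridisation mix.
7. Codenature at 76°C for 3 minutes and hybridise at 37°C overnight.
8. Wash three times for 5 minutes each in 2x SSC at 37°C, then 0.1x SSC at 60°C. Counterstain with DAPI.

I'll pilot two coverslips of each, never letting them dry and pipetting gently, since myotubes peel. If lamin fades, I'll use a biotinylated secondary and add streptavidin after FISH.

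Controls will be antibody only, FISH without primary, and ideally a locus that shouldn't move, plus metaphases to verify the BAC. I'll measure 3D distance to the lamina blind in about 50 nuclei per condition, scoring only multinucleated myotubes. Flattening alone shifts distances, so I'll record nuclear height, then repeat across three differentiations.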